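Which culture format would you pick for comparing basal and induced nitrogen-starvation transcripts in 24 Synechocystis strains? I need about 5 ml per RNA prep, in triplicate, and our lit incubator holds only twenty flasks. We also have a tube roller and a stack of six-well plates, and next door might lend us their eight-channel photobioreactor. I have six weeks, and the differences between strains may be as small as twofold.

I'd use glass flasks in staggered batches, because uneven light and gas exchange in tubes or plates could easily obscure a twofold difference. Sampling each flask before and after starvation means you need only 72 cultures.

Split the strains randomly into four groups of six and do four weekly runs, leaving out a different group each time. Each run then holds 18 strains plus two wild-type flasks, giving three independent replicates per strain. That leaves week one for precultures and a timing pilot, and week six for repeats. Include run as a factor in the analysis.

Grow 40 ml of BG-11 culture in 125 ml flasks at 30°C, 120 rpm and 40 to 50 µmol photons/m²/s, randomizing positions. Take the basal sample at an OD730 near 0.5, wash the rest twice in nitrogen-free BG-11, and resuspend at matched density. Six hours is a reasonable starting point for induction. Return one washed wild type to nitrate medium as a handling control. Harvest at the same time of day by rapid filtration and freeze immediately.

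Use the roller, if lit, for precultures in glass tubes so the incubator stays free. Six-well plates would suit a rough screen for large effects, but 5 ml leaves no margin for evaporation. Growth in plastic can also raise a bacterial gene's basal expression. That may not apply to Synechocystis, but check wild-type baselines against glass if you use plates. The photobioreactor would need at least nine runs, so borrow it to confirm your best hits.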